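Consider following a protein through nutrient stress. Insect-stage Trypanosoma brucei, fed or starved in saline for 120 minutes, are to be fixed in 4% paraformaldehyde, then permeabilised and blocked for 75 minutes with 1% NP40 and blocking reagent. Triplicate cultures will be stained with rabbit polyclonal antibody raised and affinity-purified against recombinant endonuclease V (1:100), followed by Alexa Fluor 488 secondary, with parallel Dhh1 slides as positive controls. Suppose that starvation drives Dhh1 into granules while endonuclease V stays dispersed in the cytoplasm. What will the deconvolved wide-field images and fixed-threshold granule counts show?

Your images will show wherever the antibody binds, so the first thing I would consider is whether it could recognise something else that gathers into granules during starvation. Polyclonal antibodies can cross-react, and concentrating a weak off-target signal can make it visible. To change your result, though, that binding would have to involve a granule component and be strong enough to stand above the dispersed endonuclease V signal. Affinity purification against the recombinant protein removes most unrelated antibodies, and nothing here suggests a shared epitope. The Dhh1 stain is on separate slides, so it cannot bleed through either. I would regard false granules as unlikely.

The other consideration is that deconvolution can sharpen uneven cytoplasmic staining into small specks, some of which may cross a fixed threshold. Trypanosome cytoplasm is crowded with organelles, so even a dispersed protein looks somewhat mottled. That texture should occur in both fed and starved cells, however, and is normally much lower in contrast than Dhh1 granules. Starvation may alter cell shape or brightness a little, but with identical acquisition and processing this should only shift a low background count slightly.

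You should therefore see Dhh1 change from mainly diffuse staining, with a few small foci in fed cells, to several bright cytoplasmic granules per starved cell, with a clear rise in counts. Endonuclease V should remain diffuse or finely mottled throughout the cytoplasm in both conditions, with low counts and no comparable increase after 120 minutes. The reasonable reading is that starvation induced granules and that endonuclease V did not become detectably concentrated in them.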